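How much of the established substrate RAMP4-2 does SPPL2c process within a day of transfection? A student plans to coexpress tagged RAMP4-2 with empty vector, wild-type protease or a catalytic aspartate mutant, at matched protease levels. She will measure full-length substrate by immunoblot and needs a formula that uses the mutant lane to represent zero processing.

The full-length band reflects substrate made, less substrate removed by background turnover and by the introduced protease. A baseline should retain synthesis and background turnover while contributing no SPPL2c cleavage.

Let M be the band intensity with the mutant and W the intensity with wild type, each measured in the linear range and divided by its loading control. The depletion is M − W, and the fractional depletion is therefore 1 − W/M. This estimates net substrate loss, rather than a catalytic rate.

Does M qualify as a baseline? Aspartate substitutions can weaken binding too, which matters when the question is whether some effect requires cleavage. They eliminate SPPL2c's ability to raise Frey, for example, although an inactive PAL-motif mutant retains that ability. But RAMP4-2 is already an established substrate, and the aspartate mutant is known not to process it. Its cleavage is zero however tightly it binds.

She should keep the three planned conditions, calculate 1 − W/M for each independent transfection, and report the mean and spread.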